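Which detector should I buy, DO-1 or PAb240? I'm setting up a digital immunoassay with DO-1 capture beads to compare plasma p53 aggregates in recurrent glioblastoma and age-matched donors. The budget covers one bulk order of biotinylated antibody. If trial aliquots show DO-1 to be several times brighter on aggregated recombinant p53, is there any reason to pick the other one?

Yes. What you need is a gap between patients and donors, and PAb240 gives a much better one. Its epitope becomes accessible when p53 unfolds. DO-1 binds irrespective of conformation, and when it serves as both capture and detector, donor plasma can come out nearly as high as patient plasma. That might reflect normal p53 oligomers or bridging by anti-mouse antibodies. Whichever it is, a test on purified protein can't show it, so brightness there can point you to the wrong purchase.

With PAb240, expect around a sixth of the patient signal and an occasional high donor. Mix 20 µL plasma with 80 µL diluent, since cutting the plasma to 5 µL gives poorer separation. Use the detector at 0.3 µg/mL and streptavidin-β-galactosidase at 150 pM. When you write up, bear in mind that this pair doesn't rule out unfolded monomers as a source of signal.

Use the recombinant material to check that the reagents are active, spend the remaining trial aliquots on real patient and donor plasma, and put the bulk order into PAb240.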